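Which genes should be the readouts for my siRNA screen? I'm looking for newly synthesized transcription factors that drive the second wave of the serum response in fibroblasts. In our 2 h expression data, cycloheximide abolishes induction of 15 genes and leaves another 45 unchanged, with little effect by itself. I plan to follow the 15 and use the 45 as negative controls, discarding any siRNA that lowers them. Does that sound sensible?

That rule could discard real hits. Some of your 45 may need a new factor for full induction, yet reach normal levels by 2 h under cycloheximide, which also triggers stress kinases and prevents feedback repressors from appearing. A small drug-only response doesn't rule this out.

Qualify your controls at an earlier time. Map their first rise with serum at 0.5, 1, 2 and 4 h. Then measure unstimulated (U), serum (S), drug (C) and serum-plus-drug (B) cells at onset and beyond. For significantly induced points, linear-scale inhibition is 1 − (B − U)/(S − U). Set aside genes whose category changes using 1 − (B − C)/(S − U).

Keep as controls only the immediate early genes, whose inhibition stays under 20% from onset. Genes inhibited 20–80% early are probably second phase and become candidate readouts. Those above 80%, with no response to drug alone, are your clearest readouts.

Support for these rough boundaries comes from a single cell type and stimulus, so inspect your own four time courses for delayed recovery before ordering plates.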